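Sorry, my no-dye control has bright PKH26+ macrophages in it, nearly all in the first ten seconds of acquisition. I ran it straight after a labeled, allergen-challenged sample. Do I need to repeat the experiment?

Probably not. An early burst straight after a labeled sample is classic carryover from the sample line.

1. Plot PKH26 against time. If positives fall to background while the overall event rate stays steady, exclude the first 15 seconds or so from every file, record that rule, and adjust any volume-based counts.

2. If any control remains, run cleaner, water and buffer, then reacquire it. Persistent positives suggest tube contamination or autofluorescence.

3. Check other samples that followed bright tubes, especially those with few expected positives.

You would only need to repeat if unexplained positives persist and you have no clean control for setting the gate. Next time, run no-dye controls first and flush for 30 seconds between samples, since allergen-challenged preparations are sticky.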